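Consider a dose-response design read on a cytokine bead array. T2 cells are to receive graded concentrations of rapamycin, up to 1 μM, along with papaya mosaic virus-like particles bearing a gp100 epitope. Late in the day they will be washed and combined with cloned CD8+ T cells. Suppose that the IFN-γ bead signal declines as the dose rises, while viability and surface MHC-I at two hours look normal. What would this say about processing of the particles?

Every stimulated well in this design contains an antigen that needs processing, so nothing separates processing from the steps that follow it. Rapamycin-treated T2 cells elicit less IFN-γ despite extensive washing, and they do so even with minimal peptide. This probably reflects general suppression of the response. A bead array measures the same secreted cytokine as an ELISA and inherits the same problem. Neither an orderly dose curve nor normal early viability, uptake and MHC-I places the loss in processing.

To make the curve interpretable, titrate minimal peptide and particles to similar, subsaturating responses without drug. Then run both at every rapamycin concentration, with identical washes. For each antigen, plot IFN-γ with drug divided by IFN-γ with vehicle, and compare the two ratios directly at each dose.

Curves that descend together give no evidence of altered processing. A separation that particle uptake cannot explain is a possible processing effect. Report the particle-only result as reduced IFN-γ, and repeat the series with matched peptide before assigning a mechanism.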